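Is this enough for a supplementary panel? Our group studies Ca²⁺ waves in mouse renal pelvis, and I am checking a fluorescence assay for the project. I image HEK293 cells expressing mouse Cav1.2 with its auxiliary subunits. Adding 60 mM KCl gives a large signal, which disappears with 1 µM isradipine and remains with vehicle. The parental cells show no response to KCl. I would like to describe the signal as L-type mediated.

Using one dihydropyridine against vehicle is the usual first choice, and here it is enough. It becomes unreliable in tissue with a mixture of channels, such as intact pelvis, where Cav1.3 may withstand block and isradipine may also suppress T-type current. There you would compare several dihydropyridines across doses alongside a selective T-type blocker. Your parental cells don't respond, however, so the signal depends on the Cav1.2 you introduced. Plot baseline-corrected peaks for drug and vehicle across independent cultures, include the parental trace, and call the response L-type mediated.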